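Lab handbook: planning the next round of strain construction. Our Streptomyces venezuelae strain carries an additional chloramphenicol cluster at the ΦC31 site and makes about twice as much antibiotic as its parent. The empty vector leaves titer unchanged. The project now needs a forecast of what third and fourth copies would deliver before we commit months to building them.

Do not extrapolate a gain per copy yet. The addition also put the cluster in new surroundings, and one relocated copy can sometimes match two copies.

1. Delete the native cluster and confirm that production stops. Where feasible, remove everything the construct carries, since leftover regulatory or resistance genes would become duplicated.
2. Integrate the same parent-derived construct into the deletion strain and the parent. This supplies the essential comparison of one relocated copy with two copies.
3. Verify copies and sites by Southern blotting and junction sequencing, because secondary insertions spoil the count.
4. Ferment several independent clones of each beside the parent and empty-vector control. Compare distributions, because the best clones exaggerate gains.
5. Base the forecast on the relocated strain. If it matches the empty vector while two copies do better, dosage is supported and further copies are worth trying. If it matches two copies, relocation suffices, although precursors might cap both. An intermediate titer suggests that both contribute.

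Evidence for relocation gains is thin and labs disagree, so run this check in each background.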